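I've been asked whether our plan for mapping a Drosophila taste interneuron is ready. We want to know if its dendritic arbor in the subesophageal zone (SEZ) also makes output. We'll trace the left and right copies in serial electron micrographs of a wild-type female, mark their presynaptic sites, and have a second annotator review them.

Calling a dendrite an output region makes me ask whether my signal relies on something being switched off everywhere else. Supposedly silent things often keep working a little, much as the retina's darkness pathway can go on signaling under standard blocking drugs.

With UAS-DenMark and UAS-synaptotagmin-eGFP, I would hesitate. That reporter can stain the SEZ green with unrelated drivers, probably through expression without Gal4, and so suggest false outputs.

But unwanted expression needs a transgene, and this fly carries none. I'll be recognizing release sites by T-bars and vesicles inside the traced cell itself. A reporter-only cross would have nothing to test, so I'll say the plan is ready and start tracing.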